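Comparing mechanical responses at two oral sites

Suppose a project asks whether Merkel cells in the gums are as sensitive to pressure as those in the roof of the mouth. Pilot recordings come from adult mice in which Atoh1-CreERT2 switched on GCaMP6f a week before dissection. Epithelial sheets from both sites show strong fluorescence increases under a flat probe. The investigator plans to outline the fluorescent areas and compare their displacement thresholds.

The first task is to establish which cells carry the indicator. Although Atoh1-CreERT2 is reported to be selective in skin, most of its oral label can lie outside Merkel cells. Those other cells, probably keratinocytes, also respond to compression, sometimes more strongly. Their signals are real and survive motion controls. Extra tamoxifen is unlikely to improve specificity.

1. Choose VGLUT3-Cre to drive GCaMP6f, remembering that it also labels some sensory neurons. In gingiva, accept only clustered cells, because most scattered ones are not Merkel cells.
2. Stain whole mounts from each site for GFP and the Merkel marker keratin 8 (K8). Divide the double-positive count by the GFP-positive count for specificity, and by the K8-positive count for coverage. Substitute areas if borders are unclear. Attribution requires high specificity, however good the coverage.
3. Loosen the epithelium with room-temperature dispase, allowing 1–1.5 hours for palate and 2–3 hours for gingiva. Peel it, taking palate from behind the rugae, and mount it basal side down on a coverslip under about a millimeter of 1.5–2% low-melting agarose.
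4. On an inverted microscope, deliver progressively deeper one-second compressions, 45–90 seconds apart.
5. After registration, removal of blurred frames and background subtraction, compute (F − F0)/F0, with F0 as baseline, for individual cell bodies of 9–12 µm. Reject irregular patches and cells that fail to recover. Compare the smallest effective displacements between sites.
6. Confirm viability with 75 mM KCl. Almost every Merkel cell should respond, although perhaps only a fifth respond to pressure.

The pilot data should be described as responses of labeled epithelial cells unless individual responders prove K8-positive. Evidence for the Atoh1 problem is limited, and other alleles or schedules may behave differently, so a cross that passes step 2 remains usable.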